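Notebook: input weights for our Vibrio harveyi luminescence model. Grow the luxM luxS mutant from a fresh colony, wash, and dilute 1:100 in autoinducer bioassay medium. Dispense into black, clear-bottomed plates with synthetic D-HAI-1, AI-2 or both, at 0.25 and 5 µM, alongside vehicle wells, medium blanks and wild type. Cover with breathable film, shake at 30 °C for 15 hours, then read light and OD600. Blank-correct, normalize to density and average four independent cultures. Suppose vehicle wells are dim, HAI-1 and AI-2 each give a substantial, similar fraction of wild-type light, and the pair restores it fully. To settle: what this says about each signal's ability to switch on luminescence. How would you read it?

Dim vehicle wells and full rescue by the pair indicate that carryover is small and that the synthetic compounds are active. AI-2 recognition depends on borate, but a substantial response argues against a severe shortage. Oxygen limitation and light leakage could distort the values, although shaking, breathable film and black walls make them unlikely explanations for the whole pattern.

The harder question is whether either compound was really acting alone. Vibrio harveyi has a third autoinducer, CAI-1, made by CqsA and detected by CqsS, and a luxM luxS mutant retains both proteins. Washing removes the starting supply, but 15 hours of growth allows it to accumulate again. All three receptors feed the same LuxU and LuxO relay, with unoccupied receptors acting as kinases that keep light off. By the time of reading, CAI-1 has probably weakened one of those three brakes in every culture.

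The controls would not reveal this. Vehicle wells could stay dim because LuxN and LuxPQ together maintain repression, while the pair would match wild type because both cultures have all three signals. Each apparent single-signal response could therefore be a response to two signals, and might be much smaller without CAI-1, though results on this differ between labs. CqsS is a comparatively weak input in this organism, so the size of its contribution is uncertain, but a steep response can magnify a modest change in kinase activity. Testing two doses does not separate these possibilities.

The supported reading is that HAI-1 and AI-2 each raise light substantially, and similarly at these doses, in dense cultures able to make CAI-1. Confidence in that is high, but treating the fractions as independent input weights risks overstating what either signal does alone. Before fitting them, repeat the same treatments in a luxM luxS cqsA mutant, with and without a defined addition of CAI-1.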